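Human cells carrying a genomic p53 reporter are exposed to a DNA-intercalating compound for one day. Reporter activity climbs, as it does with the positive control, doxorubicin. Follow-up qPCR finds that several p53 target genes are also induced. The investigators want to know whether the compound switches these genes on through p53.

**What would a quick "yes" get wrong?**

It would count the assays as independent evidence. Nucleosome-destabilizing intercalators, even doxorubicin, can activate integrated reporters without p53, and at least one similarly induces endogenous targets.

**Which experiment decides?**

Repeat both measurements in matched wild-type and p53-null cells, normalizing to cell number. Add bleomycin, which cuts DNA but spares nucleosomes and should activate only the wild-type reporter.

**How is the outcome read?**

Induction that disappears in null cells requires p53, whereas any remainder does not. Findings conflict across laboratories, so verify this in your cells.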